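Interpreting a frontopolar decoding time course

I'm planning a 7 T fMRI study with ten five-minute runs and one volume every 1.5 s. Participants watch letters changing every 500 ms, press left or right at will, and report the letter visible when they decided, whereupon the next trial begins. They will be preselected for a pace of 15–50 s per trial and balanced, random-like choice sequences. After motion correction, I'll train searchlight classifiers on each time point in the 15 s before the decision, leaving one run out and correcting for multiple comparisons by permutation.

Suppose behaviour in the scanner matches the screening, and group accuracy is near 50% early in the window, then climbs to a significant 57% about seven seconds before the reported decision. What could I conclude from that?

Consider what the cortex has just been through. It made a choice and reported a letter, and its vascular response peaks roughly five seconds later, then fades with an undershoot. On your shortest trials, that response overlaps the window, so the classifier could be reading the previous choice.

To predict the next one, however, that trace needs successive choices to be related. Even if the previous choice were decoded at a generous 70%, reaching 57% would require roughly 68% repetition or alternation, which random-like sequences exclude. Across trials lasting 15–50 s, carry-over should also generally be strongest early in the window, where you find chance performance. It is therefore an unlikely explanation.

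Participants might also report their decision late, but errors of a letter or two cannot bridge seven seconds, and haemodynamic lag puts the neural activity earlier still.

You could conclude that local activity patterns, frontopolar if that is where the cluster lies, carry modest information about the upcoming choice at least seven seconds or so before people report deciding. At 57%, that fits an early bias in the choice. It does not show that the decision was already fixed, that this region caused it, or that participants had no vague inclination beforehand.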